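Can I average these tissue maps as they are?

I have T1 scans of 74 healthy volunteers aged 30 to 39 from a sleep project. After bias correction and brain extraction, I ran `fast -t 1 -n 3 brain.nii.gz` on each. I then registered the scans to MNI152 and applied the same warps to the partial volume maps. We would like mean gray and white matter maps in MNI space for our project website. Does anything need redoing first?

Best answer: No, go ahead and average. You would need to start again if FAST had been given the standard MNI priors, even just for initialization. They can push everyone's segmentation in the same direction, and some of that error survives in the mean. Your command has no `-a`, `-A` or `-P`, so no tissue priors were involved. MNI152 served only as a destination for maps that were already classified. Look over the segmentations and warps as usual, join each tissue's maps with `fslmerge -t`, and take the mean with the `-Tmean` option of `fslmaths`.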